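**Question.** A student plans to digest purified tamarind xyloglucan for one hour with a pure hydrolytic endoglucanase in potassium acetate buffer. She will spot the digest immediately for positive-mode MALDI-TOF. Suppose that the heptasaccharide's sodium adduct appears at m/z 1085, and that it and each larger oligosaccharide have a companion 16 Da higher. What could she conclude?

**Model answer.** The assignment rests on one spacing, which can mislead when two species present in a sample fall at the same position. On DNA gels, for example, dye impurities can travel with labelled DNA and be counted as label. Here, exchanging sodium for potassium and gaining oxygen both add about 16 Da. Among free sugars from germinating α-xylosidase-deficient seeds, oxidation can be substantial, and negative-mode LC-MS/MS is needed to reveal its 15.995 Da shift and its cross-ring loss of 136 Da instead of 120.

That confusion requires an appreciable oxidized pool. These oligosaccharides will be freshly cut from a polymer by hydrolysis, which leaves ordinary reducing ends, and the buffer supplies plenty of potassium. She can reasonably assign each pair as the sodium and potassium adducts of one sugar, and report 1085 and 1101 together as the heptasaccharide.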